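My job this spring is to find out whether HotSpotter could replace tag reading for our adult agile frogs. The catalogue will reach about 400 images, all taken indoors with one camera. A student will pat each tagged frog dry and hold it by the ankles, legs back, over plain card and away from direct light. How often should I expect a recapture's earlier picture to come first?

The pose is controlled and the background is blank, but the pattern still lies on a surface with hills and hollows. Even soft light reaches hollows less well than peaks. A program looking for local contrast will accept that shading as readily as real colour, losing some true features and gaining some false ones.

On our frogs the relief comes from muscles and small bumps in the skin, and patting them dry does nothing to it. I expect most true matches to come first, with roughly one in twenty falling lower, and possibly more. Many of those should still be in the top ten. The danger is that I would report this shortfall as a limit of the software or the markings, when it comes largely from photographing in air.

Under water those shadows mostly vanish, along with the gloss, and with the same hold, first-rank misses within a season should become rare. I will therefore amend the protocol. The student will rinse each frog and submerge it briefly in an unpatterned dish of clean, amphibian-safe water, just deep enough to cover it, easing the ankles back short of full extension. I will keep the flash off and the camera square to its back, then use the tags to count how many true matches still miss first place.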